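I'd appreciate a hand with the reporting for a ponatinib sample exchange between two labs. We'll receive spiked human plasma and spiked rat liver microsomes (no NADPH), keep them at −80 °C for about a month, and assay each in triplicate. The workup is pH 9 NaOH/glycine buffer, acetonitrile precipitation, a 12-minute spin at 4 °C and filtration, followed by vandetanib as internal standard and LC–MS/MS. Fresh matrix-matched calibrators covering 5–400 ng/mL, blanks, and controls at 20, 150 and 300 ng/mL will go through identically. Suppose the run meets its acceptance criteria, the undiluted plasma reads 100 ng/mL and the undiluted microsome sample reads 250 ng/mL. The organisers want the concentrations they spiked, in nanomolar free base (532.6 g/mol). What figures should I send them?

The organisers want what went into the tubes, while the assay measures what is there a month later, so I need to consider whether those could differ. Fresh calibrators and controls wouldn't reveal a storage loss, and the run could pass with degraded samples.

How much loss is plausible? I'd need roughly 15% to exceed normal assay tolerance. Ponatinib is a fairly robust molecule, with no ester or similarly labile group. Its aromatic amide can be cleaved enzymatically, but that should be slow in these samples and negligible at −80 °C. Without NADPH, the microsomes can't sustain P450 oxidation. A thaw, brief handling at pH 9 and a cold spin are mild treatment, and the acetonitrile stops enzyme activity. I'd expect any loss to be a few percent at most, so I see no basis for a correction.

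I also wonder about drug left in the protein pellet or on the filter, because vandetanib goes in too late to track it. However, the matrix-matched calibrators undergo the same losses, so recovery is already built into the readings. The same goes for dilution by buffer and acetonitrile. Both results are well within the curve and bracketed by passing controls.

That leaves the conversion, taking the calibrator concentrations as free base, as is usual. I multiply ng/mL by 1,000 and divide by 532.6, which gives 187.8 nM for 100 ng/mL and 469.4 nM for 250 ng/mL.

I'd send 188 nM for the human plasma and 469 nM for the rat liver microsomes, both as ponatinib free base, with no adjustment for storage or recovery. I'd label them as measured means of triplicates and note the month at −80 °C.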